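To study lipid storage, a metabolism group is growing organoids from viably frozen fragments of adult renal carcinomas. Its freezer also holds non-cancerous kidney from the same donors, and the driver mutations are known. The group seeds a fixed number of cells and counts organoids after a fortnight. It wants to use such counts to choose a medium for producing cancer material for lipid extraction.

Fragments contain both cell types, so the expected count is Tt + Nn, where T and N are tumour and normal cells seeded, and t and n are their organoid-forming efficiencies. Maximising that sum can simply reward normal growth. Enrichment requires raising t/n, which mutations cannot reliably predict.

Therefore, withdraw each factor from both tissues in parallel and calculate r = count without it / count with everything. Seek r(tumour) near one and r(normal) below it.

This generally means dropping A83-01 and R-spondin1 while keeping EGF, which tumours need. Mixtures may behave differently, so confirm enrichment by sequencing.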